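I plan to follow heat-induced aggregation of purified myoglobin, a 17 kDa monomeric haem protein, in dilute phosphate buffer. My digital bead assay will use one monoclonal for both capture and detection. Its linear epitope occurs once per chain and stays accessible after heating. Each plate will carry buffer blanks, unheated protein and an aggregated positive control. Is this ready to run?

With one antibody on both sides, you will count anything that displays its epitope at least twice. That becomes a problem when a protein's normal state contains several identical chains, because healthy molecules can then pass for aggregates. It is probably why control plasma reads high in such assays for p53, which forms dimers and tetramers and is better detected through a site exposed by unfolding.

The confusion requires a native oligomer, though, and myoglobin is a monomer. Once a bead has captured a single chain, its only epitope is occupied and the detector has nowhere to bind. Specific signal will appear when chains join together, which is the event you want to follow.

Go ahead with the same monoclonal in both positions, and read the heated samples against the controls you have listed.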